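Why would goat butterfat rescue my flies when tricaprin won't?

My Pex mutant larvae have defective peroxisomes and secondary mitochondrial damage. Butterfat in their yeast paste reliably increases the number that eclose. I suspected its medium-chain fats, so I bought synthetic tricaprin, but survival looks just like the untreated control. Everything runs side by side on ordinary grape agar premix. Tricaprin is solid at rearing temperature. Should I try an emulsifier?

Read the premix label first, and ask what gets added before pouring. Being solid does not prove that a fat goes unabsorbed. Fly agar often contains Tegosept (nipagin), which can injure mitochondria. Together with a mildly toxic synthetic fat, it may wipe out a rescue that butterfat still achieves. Running everything side by side cannot exclude that.

If it is there, make matched agar with and without it. Test no supplement, tricaprin and butterfat on both, leaving dose and delivery alone. Include wild-type larvae throughout to reveal adverse effects. Use at least five fresh plates of 25 first instars per condition, and note any microbial growth.

Using the fraction eclosing, calculate:

Masking = (tricaprin − untreated) without Tegosept − (tricaprin − untreated) with Tegosept.

Get a confidence interval with plates as replicates. A clearly positive value supports masking, whereas an equal rise in every group only shows preservative toxicity.

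This has been seen in just one mutant and the mechanism is unconfirmed, but checking is cheap. If tricaprin still fails, move on to purity, dose, uptake and fat combinations.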